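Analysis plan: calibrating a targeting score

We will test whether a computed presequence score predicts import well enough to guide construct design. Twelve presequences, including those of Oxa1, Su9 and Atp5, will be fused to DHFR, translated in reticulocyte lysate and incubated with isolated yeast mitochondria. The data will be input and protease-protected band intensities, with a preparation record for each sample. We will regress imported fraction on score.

Only precursors added untreated, directly from lysate, will enter the regression. Imported fraction will be protected mature signal divided by input.

Ammonium sulfate precipitation followed by urea, although a common import aid, reduces Oxa1 and Su9 fusion import while increasing Atp5 fusion import. Applying it uniformly would distort the calibration and could make a good score look useless. Its effect on the other nine presequences is unknown and cannot be inferred from their strength, so we will apply no correction factor. Any construct measured only after denaturation will be reassayed untreated before fitting.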